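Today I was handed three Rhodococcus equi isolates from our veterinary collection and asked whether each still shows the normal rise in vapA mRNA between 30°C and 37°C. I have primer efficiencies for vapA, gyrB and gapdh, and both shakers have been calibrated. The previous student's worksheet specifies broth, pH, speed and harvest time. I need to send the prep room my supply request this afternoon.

A 30°C vapA reading depends on the container as well as the temperature. Growth in certain plastics can push it up dozens of times, making a normally regulated isolate seem to have lost most of its response. The worksheet leaves that choice open, so my request will specify glass tubes for precultures and both temperature groups. I cannot rely on a familiar catalog number, as one lot may induce while another does not. Any plastic substitute must first match glass at 30°C, lot by lot, across several tubes with identical volume and agitation.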